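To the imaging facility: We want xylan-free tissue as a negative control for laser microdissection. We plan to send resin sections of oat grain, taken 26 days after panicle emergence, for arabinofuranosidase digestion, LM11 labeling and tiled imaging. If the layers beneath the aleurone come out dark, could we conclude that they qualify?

No probe reports a site that it cannot reach, and your choice would rest on one probe's silence. Covered targets look scarce. The immune receptor Siglec-1, for instance, grips sugars on its own cell and partly escapes one antibody until they are clipped off. Here, groups attached to the xylan backbone could exclude LM11, and you would collect a negative control containing xylan.

At this stage in oat, arabinofuranosidase leaves three to four layers beneath the aleurone nearly blank, although they label strongly after NaOH, probably because it removes acetyl groups. Please send adjacent sections too. We will give them 2 M urea for 30 minutes, wash, try 0.1 M NaOH for 30–60 minutes, and rinse to neutrality before labeling. Wait for those images before calling any region negative.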